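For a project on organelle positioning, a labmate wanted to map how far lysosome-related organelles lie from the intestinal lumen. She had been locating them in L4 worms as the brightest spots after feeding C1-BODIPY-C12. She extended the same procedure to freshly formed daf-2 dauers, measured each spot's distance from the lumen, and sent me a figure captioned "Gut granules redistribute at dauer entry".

The organelle that this dye labels most brightly changes with stage. Gut granules dominate at L4, whereas lipid droplets dominate in new daf-2 dauers, so her apparent redistribution probably compares two different organelles. She should image daf-2; glo-4 dauers, which have no gut granules, beside daf-2 dauers with identical age, labelling and acquisition settings. If the spots persist, gut granules contribute little, and she needs an independent granule marker for her map. If they vanish, her original identification was probably right. The caption should wait for that comparison.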